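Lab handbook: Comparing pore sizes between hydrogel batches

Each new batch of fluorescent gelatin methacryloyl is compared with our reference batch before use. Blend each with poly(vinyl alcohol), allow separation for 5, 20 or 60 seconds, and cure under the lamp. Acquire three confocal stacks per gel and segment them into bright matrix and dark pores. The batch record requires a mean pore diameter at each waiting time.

1. Count trapped matrix droplets as pore space. In a mask copy, label matrix components in 3D and reassign those entirely within pores. Coarsening can leave such droplets, which distance transforms read as walls despite correct segmentation. Never fill slice by slice, because that erases real struts.
2. Calculate mean local thickness from both masks for each batch. Droplets may affect one batch alone, making its pores seem smaller.
3. Verify against manual wall-to-wall widths, because filling has not been validated. Where droplets cannot be separated from walls, record those widths instead, marked as manual.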